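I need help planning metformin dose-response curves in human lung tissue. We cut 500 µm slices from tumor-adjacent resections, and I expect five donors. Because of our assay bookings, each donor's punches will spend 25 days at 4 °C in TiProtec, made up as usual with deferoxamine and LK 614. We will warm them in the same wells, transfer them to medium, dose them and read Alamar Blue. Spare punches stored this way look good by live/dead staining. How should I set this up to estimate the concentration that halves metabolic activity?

Change the storage solution first: make your TiProtec without deferoxamine and LK 614. Every point on your curves will be divided by an untreated control, so that control must be metabolically active. After three to four weeks of cold storage and rewarming in the same solution, these iron chelators can leave lung slices with roughly a half to a fifth of the activity they would otherwise have. Your staining cannot rule this out, because cells can keep intact membranes while metabolizing very little.

I would proceed as follows.

1. Rest the new slices overnight in culture medium. Take 4 mm punches and measure each donor's fresh Alamar Blue baseline.
2. Randomize punches from each slice across the planned doses. For the first donors, also allocate untreated punches to your old recipe.
3. Store each punch at 4 °C in 500 µL of solution with 1% penicillin/streptomycin, without changing it.
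4. On day 25, rewarm for three hours at 37 °C in that solution.
5. Assay three untreated punches per recipe with Alamar Blue for two hours in warm, phenol-red-free DMEM/F-12, alongside tissue-free blanks.
6. For each donor, calculate percent retained activity as 100 × (stored signal − blank) / (baseline signal − blank). Confirm your recipe on this number.
7. Dose the remaining chelator-free punches, express their blank-corrected signals relative to the same donor's stored vehicle controls, and fit one curve per donor.

Keep the comparison with your old recipe, since the evidence for this effect is limited and its cause is unproven.

Even without chelators, expect to lose nearly half of the fresh activity. Run one curve on fresh tissue to see whether storage shifts drug sensitivity, and move your bookings to within two weeks of slicing if you can.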